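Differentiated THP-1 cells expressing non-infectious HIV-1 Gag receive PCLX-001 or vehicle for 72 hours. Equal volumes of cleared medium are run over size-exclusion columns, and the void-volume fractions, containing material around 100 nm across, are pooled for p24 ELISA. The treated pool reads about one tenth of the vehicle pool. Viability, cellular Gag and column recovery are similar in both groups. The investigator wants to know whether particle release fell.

Question 1. The ELISA was run on void-volume fractions. Why does that matter?

Answer. Particles elute in the void volume, whereas soluble Gag enters the pores of the resin and emerges later. The antigen reaching this plate is therefore particle-associated.

Question 2. When can p24 give the wrong impression after this drug, and does that apply here?

Answer. Trouble arises when unfractionated medium is assayed. Gag that lacks myristate cannot assemble but can apparently leave cells in soluble form, which may push total p24 up while particle output drops. Here the column removed that soluble pool before the measurement, so it cannot account for the reading. No additional pelleting step is needed to interpret the result.

Question 3. How should the result be calculated and reported?

Answer. Read both pools from the standard curve, correct for dilution, and divide treated by vehicle. A ratio of about 0.1 means that release of particle-associated Gag fell by about 90%. Similar viability, cellular Gag and recovery argue against cell loss, reduced expression or handling as the explanation.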